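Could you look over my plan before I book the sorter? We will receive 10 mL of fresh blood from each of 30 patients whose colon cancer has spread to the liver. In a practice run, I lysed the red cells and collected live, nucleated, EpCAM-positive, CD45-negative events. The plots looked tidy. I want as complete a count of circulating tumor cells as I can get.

Change the CD45 gate, because it can discard real tumor cells. Some carry CD45, possibly from leukocyte vesicles. You might lose a third, though this varies widely, so measure it yourself.

Identify leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel. Sort lineage-negative, EpCAM-positive cells, using CD45 in another channel only to subdivide them. Since tumor cells can also carry CD3, CD14 or CD16, collect lineage-positive, EpCAM-positive events separately. Image and ideally copy-number profile those, then add the verified ones to both lineage-negative subsets. Run healthy blood alongside for background.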